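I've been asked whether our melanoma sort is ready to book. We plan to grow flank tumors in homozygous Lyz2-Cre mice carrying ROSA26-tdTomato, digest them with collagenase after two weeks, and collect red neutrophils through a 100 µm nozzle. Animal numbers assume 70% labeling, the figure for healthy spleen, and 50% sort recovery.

One number here describes the label's reach in one place and is being applied in another. Tools miss different shares of cells in different settings, and the missed cells silently drop out. I think of premixed plasmids: for unknown reasons, a cell expressing one often fails to express all the rest. Carrying a construct doesn't guarantee showing it.

All our neutrophils carry the reporter, but if fewer light up in tumors, I'll run short of cells and might mistake that for sparse infiltration.

With EYFP in mammary tumors, Lyz2-Cre can mark just a fifth of neutrophils and half of monocytes and macrophages, despite two Cre copies. That is unexplained, and findings vary between labs. For melanoma and a brighter reporter, I have only a suspicion.

So, not ready yet. I'll pilot two-week tumors, identify neutrophils with antibodies, and measure the red fraction against Cre-negative tumor-bearing mice. I'll take blood and lung too, since nearly complete alveolar macrophage labeling would show that the genetics work. Then I'll book using live neutrophils × measured fraction × recovery.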